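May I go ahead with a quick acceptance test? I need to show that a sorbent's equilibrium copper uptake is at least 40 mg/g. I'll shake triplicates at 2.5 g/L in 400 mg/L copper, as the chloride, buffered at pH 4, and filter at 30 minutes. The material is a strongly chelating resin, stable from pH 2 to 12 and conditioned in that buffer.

Using an early reading as a floor can fail when a solid transforms and lets go of its load. ZIF-8, for instance, can finish 20–25% below its half-hour copper uptake, probably from weak binding and collapse. Accounts conflict, so users of that framework should check for a late decline.

Such a loss needs sites that give way. Your resin grips copper tightly and stays intact at your pH, so uptake should simply rise to its plateau.

Go ahead as written. Divide the fall in concentration by 2.5 g/L, and accept the resin if the 30-minute result clears 40 mg/g by more than its uncertainty.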